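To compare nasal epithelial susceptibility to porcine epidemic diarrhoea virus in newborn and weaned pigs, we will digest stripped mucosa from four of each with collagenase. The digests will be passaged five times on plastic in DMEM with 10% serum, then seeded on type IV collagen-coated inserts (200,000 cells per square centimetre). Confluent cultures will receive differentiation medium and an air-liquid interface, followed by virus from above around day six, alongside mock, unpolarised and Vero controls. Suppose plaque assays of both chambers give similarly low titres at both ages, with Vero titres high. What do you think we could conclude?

I'm wondering which cells will actually reach the inserts. Collagenase digestion of stripped mucosa releases stromal fibroblasts along with epithelium, and I see no step that separates them. DMEM with 10% serum on plastic strongly favours fibroblasts, whereas airway basal cells tend to stop dividing and become squamous.

Would that be enough to matter? As a rough illustration, a 10% fibroblast fraction with a threefold growth advantage per passage exceeds 95% after five passages. I therefore expect largely fibroblast cultures at both ages. Collagen IV and an air-liquid interface cannot restore epithelium that has been lost. Six days is also short for mucociliary differentiation, although that is secondary here.

The controls wouldn't reveal this. High Vero titres show that the inoculum and plaque assay work, while mock and unpolarised cultures come from the same overgrown population. Similarly low titres are just what I would expect from poorly permissive fibroblasts, perhaps with residual inoculum leaking into the lower chamber.

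I would conclude only that these passaged cultures yield little virus, with no inference about nasal epithelial susceptibility or age. I would stain them for cytokeratin, vimentin and ZO-1 and measure electrical resistance, expecting mostly stromal cells and a poor barrier. For the real comparison, I would isolate epithelium by cold protease digestion, remove fibroblasts by differential adhesion, and use airway epithelial medium at passage zero to two. I would then infect only after confirming a barrier and differentiation, usually after roughly three weeks.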